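How far can you trust a susceptibility test done under artificial conditions?

Wheat breeders can lose good genes by trusting one. Lines that withstand bunt fungus in the field may become diseased when chilled for weeks and grown indoors, probably because the cold undermines their resistance.

Microbiologists meet something similar with targocil, an inhibitor of wall-polymer export. Doses well beyond those that arrest staphylococci in broth can leave the polymer accumulating in serum. The explanation is unknown.

In each case, the convenient test overstates vulnerability.

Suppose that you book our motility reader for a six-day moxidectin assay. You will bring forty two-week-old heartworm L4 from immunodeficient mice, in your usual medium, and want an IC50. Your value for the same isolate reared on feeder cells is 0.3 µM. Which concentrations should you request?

Your reference and your samples have different upbringings. Feeder culture corresponds to the greenhouse or broth, and the mouse to the field or serum, so a series centred on 0.3 µM will fall short and could suggest resistance. Unlike serum, however, the mouse is absent during testing: matching the medium won't remove the difference.

Host-reared L4 are far less sensitive, probably because cultured ones develop poorly. Expect roughly 50–65 µM, although evidence is limited. Request vehicle plus 0.3, 3, 10, 30, 60 and 100 µM. Check the top doses for precipitation beforehand, and match the control to the highest solvent level.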